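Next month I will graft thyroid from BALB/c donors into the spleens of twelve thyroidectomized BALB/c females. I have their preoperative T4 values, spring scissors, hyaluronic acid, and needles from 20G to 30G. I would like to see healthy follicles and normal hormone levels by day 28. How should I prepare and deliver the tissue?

Cut pieces about 0.7 mm across and inject them with your 20G needles. They will compress through the roughly 0.6 mm opening, so resist trimming them to fit. A finer mince looks better for oxygenation, but at 0.2 mm you are likely to find nothing left on day 28, possibly because the scissors have wrecked most follicles and capillaries. The spleen supplies blood within about two days, making an oxygen-starved core the smaller hazard.

To ease injection, relocate each spleen under the skin seven days beforehand, preserving its vessels. Take about three pieces from each donor lobe and trim them against a scale. Give each mouse 1.5 mg, approximately four to eight pieces, in 75–100 µL of 0.75% hyaluronic acid. Going larger invites bleeding from so thin an organ.

The sizing evidence is limited and not every group gets the same outcome, so try a few animals first. Should they bleed, switch to 0.5 mm and 23G. On day 28, measure T3 and T4 and count follicles every 50–75 µm through the spleen.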